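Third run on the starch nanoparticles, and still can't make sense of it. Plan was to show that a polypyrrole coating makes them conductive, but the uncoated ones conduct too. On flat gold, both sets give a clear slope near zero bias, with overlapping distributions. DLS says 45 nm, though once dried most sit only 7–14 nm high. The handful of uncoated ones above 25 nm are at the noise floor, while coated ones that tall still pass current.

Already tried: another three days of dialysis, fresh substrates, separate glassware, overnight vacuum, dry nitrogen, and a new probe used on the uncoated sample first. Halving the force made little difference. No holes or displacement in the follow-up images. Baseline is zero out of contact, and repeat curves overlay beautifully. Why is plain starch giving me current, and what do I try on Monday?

The current is most likely leakage between tip and gold, because the flattened particles are too thin to keep them electrically separate. Tunnelling through 7 to 14 nm is negligible, but leakage can mimic conduction up to roughly 20 nm, even with dry samples and repeatable curves. Its mechanism is uncertain and some setups leak over only a few nanometres, so you need to measure your own limit. Your controls make salt, water and contamination unlikely.

Your tall particles already suggest that the coating works: above 25 nm, the blank is silent and the coated ones conduct.

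On Monday, make that the experiment. Measure 20 to 30 of each in a shared height range, say 25 to 40 nm, alternating samples with the same probe, load and sweep of about ±0.2 V. Check bare gold between sets so that a dead tip cannot pass for an insulator, and ideally include gold particles as a conducting reference. Plot log conductance against height at contact, including your thin particles, and set the cutoff where uncoated ones reach the noise floor while gold ones stay high. Report current below it as indistinguishable from leakage.

Also record current during force curves on a few thin ones. The tip could be indenting them reversibly or touching gold beside them. Neither need leave a hole, and adhesion can keep the real load high when you halve the setpoint. A sudden jump to the gold value supports direct contact.

If tall particles are scarce, enrich them by gentle centrifugation or try freeze-drying to limit collapse. Avoid loose piles, whose poor contacts can hide conduction. Failing that, compare thick, dry films on interdigitated electrodes, which removes the tip from the problem.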